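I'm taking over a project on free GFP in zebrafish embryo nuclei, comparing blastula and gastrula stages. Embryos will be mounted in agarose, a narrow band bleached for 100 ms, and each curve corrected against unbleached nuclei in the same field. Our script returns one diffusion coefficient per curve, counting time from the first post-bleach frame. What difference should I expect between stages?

Fading during imaging is the obvious concern, but the reference nuclei take care of it. What remains is that the script treats a crowd as though it had one member. Wherever that is done, a small, tardy subgroup can shift the estimate assigned to the whole, particularly if the measurement favours that subgroup.

Bleaching does favour slow molecules, because they fail to leave the beam. I'd therefore expect a lower apparent D at whichever stage has more slow GFP, if either does, and I could mistake that for a developmental change in the whole nucleoplasm. I can't predict which stage. Even in cultured cells, laboratories differ on whether free GFP has a slow pool, so for embryos this is just a possibility to test.

Because a few percent could move the fitted D without any change in fast D, I'll replace the script with a simulation of the true bleach duration and imaging delay, bounded by each nucleus. I'll fit each stage with one component, tail included, and see whether the mean residuals show the same early deviation in independent clutches. I'll accept a slow component only if it removes that deviation, then compare stages on fast D and slow fraction separately.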